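A hasty reader, finding little radiolabel in a mouse's tissues and excreta, concludes that little drug was absorbed. After all, rats given that compound exhale almost none. Yet mice can breathe out a substantial share, especially after a low skin dose, for unknown reasons. In general, a rate established in one setting need not survive a move.

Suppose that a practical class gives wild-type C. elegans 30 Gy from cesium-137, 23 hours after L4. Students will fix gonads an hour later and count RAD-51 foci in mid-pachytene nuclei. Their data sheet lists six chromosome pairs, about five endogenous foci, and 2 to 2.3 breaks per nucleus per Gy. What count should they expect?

The obvious forecast relies on a transplanted rate, which makes the new case seem like its source. The logic matches, though no shared mechanism is implied.

| Part | Drug absorption | Worm gonad |
|---|---|---|
| Source | Rats | Mammalian cells, crossover markers |
| Applied to | Mice | Pachytene foci |
| Expectation | Negligible exhalation | About 70 foci |
| Misreading | Poor absorption | Failed staining |

Expect nearer 25. These nuclei can gain about 0.7 foci per Gy, roughly a third of the listed yield, and the gap is unexplained. Plan doses from observed totals, about 12 at 10 Gy and 25 at 30 Gy. Other laboratories get mixed results, so check 0, 10, 20, 30 and 45 Gy before the class. Don't raise the dose to reach 70 foci, because 60 Gy or more also changes their placement along chromosomes.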